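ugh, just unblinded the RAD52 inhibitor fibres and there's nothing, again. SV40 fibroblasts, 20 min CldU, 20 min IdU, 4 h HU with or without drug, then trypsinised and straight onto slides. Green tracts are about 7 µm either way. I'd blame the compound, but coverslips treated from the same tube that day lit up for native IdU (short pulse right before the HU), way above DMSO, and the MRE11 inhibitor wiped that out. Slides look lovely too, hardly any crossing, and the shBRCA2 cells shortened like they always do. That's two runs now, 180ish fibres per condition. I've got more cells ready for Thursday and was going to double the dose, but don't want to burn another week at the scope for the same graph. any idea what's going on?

I wouldn't double the dose, since your coverslips say the drug is active. Most likely MRE11 is removing just one nascent strand, and the survivor keeps the tract full length. RAD52 may normally help MUS81 cut that strand off, which would explain why shBRCA2 cells shorten.

On Thursday, digest it with S1 nuclease before spreading:

- After HU, permeabilise attached cells for 5 to 10 min in CSK buffer with 0.5% Triton X-100.
- Wash with PBS, then S1 buffer (30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl, 5% glycerol, pH 4.6).
- Add 20 U/mL S1, or buffer alone, for 30 min at 37°C.
- Wash with S1 buffer, then 0.1% BSA in PBS. Scrape, pellet and spread.

Run DMSO and drug with and without MRE11 inhibitor, plus shBRCA2 and no-HU controls, since S1 also cuts gaps. Wash three times before HU so leftover label can't extend tracts. Stay at 4 h, as later breaks confuse things, and run native IdU alongside with identical timing.

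Score just the digested DMSO and drug slides first, about 100 fibres each, blinded. If the drug shortens tracts, score the rest to confirm this needs S1 and MRE11.

If they match, check green/red ratios to correct for fork speed, and count red-only tracts for forks that lost all their green. A 10 to 15 min IdU pulse also makes small losses count for more. To see whether the native signal needs fork reversal, knock down ZRANB3, since SMARCAL1 loss plus RAD52 inhibition causes breaks that also expose ssDNA.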